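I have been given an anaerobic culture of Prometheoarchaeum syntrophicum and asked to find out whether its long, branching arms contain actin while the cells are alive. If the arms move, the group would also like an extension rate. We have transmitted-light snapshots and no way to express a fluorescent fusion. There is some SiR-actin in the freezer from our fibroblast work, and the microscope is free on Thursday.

A rushed experiment could call these arms actin-free just because the dye failed. In the related Lokiarchaeum, SiR-actin and FastAct_X hardly stain, yet original FastAct works. I will therefore begin with SPY650-FastAct at 1:1,000 for at least three hours, anoxically. That preference comes from one species, so I will compare our freezer dye alongside it and keep the lowest dose that reveals arms without stopping them. Since FastAct roughly halves protrusion growth in Lokiarchaeum, fluorescence will only tell me where actin lies. My extension rates will come from unstained phase-contrast movies.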